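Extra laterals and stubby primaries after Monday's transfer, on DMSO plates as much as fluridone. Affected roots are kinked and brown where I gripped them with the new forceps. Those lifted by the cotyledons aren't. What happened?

You almost certainly crushed the roots with the new forceps. Damage stalls the primary and encourages laterals above the wound, much like cutting off the tip. The browning at the grip and the same effect on DMSO both point to handling.

I'd repeat the transfer, since badly crushed primaries rarely recover. Hook the forceps under the cotyledons without squeezing, or use a sterile pipette tip, and draw the root gently onto the agar. A drop of sterile water frees any that stick.

Mark the tips and check for growth next day, excluding kinked or browned roots by the same rule in every treatment. Monday's undamaged seedlings are still usable if enough remain in both groups, but leave the injured ones out of the analysis.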